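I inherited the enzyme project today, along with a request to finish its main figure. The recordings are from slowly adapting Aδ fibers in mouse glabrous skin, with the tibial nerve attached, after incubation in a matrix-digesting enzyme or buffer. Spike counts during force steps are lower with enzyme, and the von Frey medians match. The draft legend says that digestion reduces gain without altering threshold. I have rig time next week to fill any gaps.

If I kept that legend, I could be mislabeling a threshold rise as lost gain. Filaments round upward so coarsely that a 50% increase can vanish. I need the force at each fiber's first spike during a smooth, feedback-controlled ramp. I'll pilot 0 to 100 mN over 10 seconds, then lock the rate and tip for both groups. "Without altering threshold" stays only if the confidence interval rules out a meaningful change. Since the evidence favoring ramps is indirect, I'll also apply filaments to those fibers and compare.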